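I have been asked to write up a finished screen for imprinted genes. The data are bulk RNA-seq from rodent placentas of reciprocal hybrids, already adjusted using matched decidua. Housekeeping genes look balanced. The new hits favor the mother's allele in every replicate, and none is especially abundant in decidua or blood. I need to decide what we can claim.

I should call these hits unresolved until we have allele counts from verified fetal cells. Dissection brings along the mother's cells at the invasion front, which make up very little of our decidual reference. Their characteristic genes would pass the enrichment filters, escape most of the adjustment and look maternal in either cross, all while housekeeping genes balance. I'll look up each hit in spatial single-cell data, since expression in that maternal border would explain the skew without imprinting. Then I'll request allelic measurements in cultured hybrid trophoblast, because imprinting is still possible.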